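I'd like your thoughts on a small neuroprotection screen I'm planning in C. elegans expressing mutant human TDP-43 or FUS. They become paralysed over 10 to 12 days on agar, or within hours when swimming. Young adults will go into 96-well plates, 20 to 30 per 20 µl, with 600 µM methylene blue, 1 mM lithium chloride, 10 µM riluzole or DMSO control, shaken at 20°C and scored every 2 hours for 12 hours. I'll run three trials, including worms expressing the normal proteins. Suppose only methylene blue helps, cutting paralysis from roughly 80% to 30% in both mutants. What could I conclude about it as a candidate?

A fall from 80% to 30% paralysis is a relative reduction of about 60%, seen with two different disease proteins. The question is whether it reflects protection against their toxicity or something peculiar to the assay.

Swimming compresses a decline of days into hours, so methylene blue, a redox-active compound, might merely relieve the energetic stress of exercise in a small well. For that to undermine the hit, swimming paralysis would have to be largely unrelated to the defect that develops on agar. Yet the same mutant proteins drive both, and sustained swimming plausibly exposes the same vulnerable motor circuit sooner. Shaken 20 µl wells should also be reasonably aerated, and worms expressing the normal proteins will show whether the conditions alone cause much paralysis. A benefit confined to liquid is possible, but nothing here makes it the likeliest reading, although twelve hours cannot demonstrate preservation of ageing neurons.

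The unequal concentrations are a second consideration. Methylene blue is supplied at sixty times the riluzole concentration, and the cuticle restricts uptake differently for each compound. Lithium and riluzole could therefore fail through insufficient dose or time. This limits any ranking of the drugs, but it does not weaken the positive result. Likewise, 600 µM in the well says little about the concentration reaching neurons.

The supported conclusion is that methylene blue is a credible hit that substantially suppresses swimming-induced paralysis in both mutant TDP-43 and mutant FUS worms, consistent with action on a shared consequence of their toxicity. It merits follow-up as a neuroprotective candidate, through a dose series and longer treatment on agar with paralysis and motor axon integrity scored. Its mechanism and value in mammals remain open, and lithium and riluzole can be called inactive only under the conditions tested.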